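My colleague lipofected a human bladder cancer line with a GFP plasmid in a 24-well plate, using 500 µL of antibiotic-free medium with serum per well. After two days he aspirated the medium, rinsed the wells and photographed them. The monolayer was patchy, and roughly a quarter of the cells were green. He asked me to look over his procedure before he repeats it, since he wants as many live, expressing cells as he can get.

Add a pan-caspase inhibitor before the complexes, and leave it in. For these wells, that means 1 µL of 50 mM Q-VD-OPh in DMSO, giving 100 µM, 20 minutes ahead. Any medium replaced during the next 48 hours must contain it too.

His choice of medium was sensible, but nothing in his routine directly blocks the apoptosis that lipofection can trigger. A sensitive line can lose over half its cells, and his rinse would have discarded the evidence. Blocking caspases can preserve those cells and also increase the proportion that express GFP, although the reason for the second effect is unsettled.

The benefit is documented in very few lines, so he should run triplicates with inhibitor and with 0.2% DMSO, plus untransfected wells. He should combine the floating and attached cells before scoring dye exclusion and fluorescence. Trying 10 and 30 µM will show whether less inhibitor works equally well. If the death is independent of caspases, he should expect little gain, and if his project concerns apoptosis, he should avoid this treatment.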